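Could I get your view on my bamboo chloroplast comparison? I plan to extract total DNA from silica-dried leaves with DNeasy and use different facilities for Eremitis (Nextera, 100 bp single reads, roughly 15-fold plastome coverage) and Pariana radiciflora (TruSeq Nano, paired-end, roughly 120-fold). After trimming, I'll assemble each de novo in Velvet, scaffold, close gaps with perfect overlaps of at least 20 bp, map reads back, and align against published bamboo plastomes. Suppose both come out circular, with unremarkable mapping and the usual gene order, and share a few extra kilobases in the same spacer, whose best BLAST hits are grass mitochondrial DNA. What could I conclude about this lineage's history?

Plastomes rarely take up foreign DNA, so I would first consider a chimeric assembly. Total DNA includes mitochondrial and nuclear copies of plastid sequence, and Velvet could follow one into its foreign flanks. A 20 bp overlap would not protect you from that, especially in the thin Eremitis data. However, leaf plastomes usually far outnumber those other genomes, so a false join should produce a sharp drop in depth across the insert, discordant pairs, and many reads supporting the uninterrupted spacer. At 120-fold paired-end coverage, Pariana would hardly map unremarkably. Different libraries from different facilities also make a shared preparation artefact unlikely.

The other question is direction, since mitochondria often acquire plastid DNA and a mitochondrial BLAST hit can simply reflect that. Here, though, the segment is missing from the other bamboo plastomes and has counterparts in grass mitochondria. A plastid origin would require repeated losses, whereas a mitochondrial origin requires one gain.

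You could reasonably conclude that mitochondrial DNA entered the plastome, most likely once, in a common ancestor of Eremitis and Pariana after it separated from the sampled bamboos lacking the insert. Matching insertion boundaries would strengthen the case for a single event, and junction PCR would be a simple confirmation. Two species cannot establish how widely it is shared across Parianinae, and BLAST alone cannot say whether the donor was the ancestor's own mitochondrion or another grass's, although transfer within the plant is the simpler explanation.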